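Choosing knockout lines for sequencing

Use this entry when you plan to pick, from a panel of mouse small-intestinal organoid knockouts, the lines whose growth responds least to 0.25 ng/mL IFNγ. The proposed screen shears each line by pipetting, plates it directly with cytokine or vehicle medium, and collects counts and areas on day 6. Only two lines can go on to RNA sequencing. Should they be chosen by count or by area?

The plating medium contains IFNγ, which can stop freshly sheared fragments from establishing. Either ranking could therefore select for early survival when you wanted growth.

1. Plate without cytokine and count the fragments, so that each well has a baseline.
2. Wait 90 minutes from each line's plating before adding IFNγ or vehicle, because this avoids the early loss at this dose.
3. Check viable organoids per fragment on day 6, since a knockout might be unusually sensitive.
4. Among lines with preserved counts, sequence the two whose area per organoid changes least against vehicle.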